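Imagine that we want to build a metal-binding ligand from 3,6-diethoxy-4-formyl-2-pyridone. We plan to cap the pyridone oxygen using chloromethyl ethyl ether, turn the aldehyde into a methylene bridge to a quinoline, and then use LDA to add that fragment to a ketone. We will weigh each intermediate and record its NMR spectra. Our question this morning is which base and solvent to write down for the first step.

Most of you would try silver carbonate in benzene, because you learned that silver salts in non-polar solvents alkylate pyridones on oxygen. For ordinary alkyl halides, keep that rule. But our compound has a very close relative, the dimethoxy aldehyde, and with chloromethyl ethyl ether those conditions alkylate it only on nitrogen.

You pay for that several steps later. In the dimethoxy series, the N-protected, quinoline-linked intermediate fails to add to a Mannich base ketone with LDA, whereas the O-protected one adds in roughly 60% yield.

Would leaving out the silver be enough? No, because diisopropylethylamine, or DIPEA, in benzene still gives almost entirely the N-isomer. You have to change the solvent. In DMF, the same amine gives about four parts O-ether to one part N-isomer, for reasons that remain unsettled.

Those preferences are established for the dimethoxy aldehyde and its derivatives. Ours is diethoxy, so we borrow the conditions and check them on a small portion.

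Dissolve 0.30 mmol in 1 mL of DMF. Add 0.60 mmol of DIPEA, then 0.90 mmol of chloromethyl ethyl ether. Do this in the hood, treating that reagent as a volatile carcinogen. Stir for three hours at room temperature, quench with water, extract, and separate on silica, starting with 9:1 hexanes/ethyl acetate.

Now take a carbon spectrum or an HSQC and find the methylene that attaches the protecting group. Between two oxygens, it comes near 91 ppm. Between nitrogen and oxygen, you would expect about 71 to 78, and HMBC can confirm that connection.

So write down DIPEA in DMF, with no silver. We will build the ligand from the isomer with the signal near 91.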